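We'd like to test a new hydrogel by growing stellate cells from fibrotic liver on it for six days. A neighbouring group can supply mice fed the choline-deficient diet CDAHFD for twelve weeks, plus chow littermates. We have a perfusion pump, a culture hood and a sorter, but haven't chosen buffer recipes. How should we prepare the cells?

Consider what comes in with a damaged organ. A hood keeps out the room's microbes, but any living in the tissue accompany the cells into culture. Livers on this diet can give persistently contaminated preparations despite technique that suffices for chow, probably because bacteria arrive from the gut. You could lose the cultures and wrongly blame your gel's sterilisation.

Perfuse first with ordinary EGTA solution. From the enzyme step onward, include 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin in every buffer, and keep antibiotics in the medium. When sorting, set a green autofluorescence gate against chow to distinguish the delicate, droplet-packed cells, which seem to be stellate too. Before using any gel, plate one diet and one chow preparation on plastic, treated alike, beside a buffer-only well, and examine them for bacteria each day.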